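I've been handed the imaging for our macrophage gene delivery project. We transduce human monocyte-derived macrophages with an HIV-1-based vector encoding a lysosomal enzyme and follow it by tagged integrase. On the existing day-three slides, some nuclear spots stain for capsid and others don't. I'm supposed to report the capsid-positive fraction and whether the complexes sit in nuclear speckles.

Those negatives could be capsids hidden under CPSF6. HeLa-derived cells need either PF74 or methanol for unmasking, whereas SupT1 and primary CD4+ T cells need both, so macrophages get their own pilot. I'll try 15 µM PF74 for an hour before formaldehyde, 10 minutes of ice-cold methanol afterward, both, and neither.

Then I'll minimize the pulse and tally nuclear spots against DMSO, as labs disagree about losses. PF74 can shift complexes out of speckles, open capsids and reveal DNA, so my localization, and any integrity or DNA readout, must come from cells that never saw it.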